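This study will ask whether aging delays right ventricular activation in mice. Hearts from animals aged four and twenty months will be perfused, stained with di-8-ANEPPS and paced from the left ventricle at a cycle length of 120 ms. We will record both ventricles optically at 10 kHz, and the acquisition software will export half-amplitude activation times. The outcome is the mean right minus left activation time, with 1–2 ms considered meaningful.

Before comparing ages, we will inspect minimally filtered upstrokes for a fast rise followed by a slow climb. This second phase, probably septal fluorescence, can make right ventricular half-amplitude times about 2 ms late, matching our target effect. We will retime all sites at the Savitzky–Golay derivative peak on the initial fast phase, using the shortest stable window, and report both timings. Retiming only roughly halves the error, and these estimates are tentative. We will therefore attribute small lags at two-phase sites to conduction only if unipolar electrograms confirm them.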